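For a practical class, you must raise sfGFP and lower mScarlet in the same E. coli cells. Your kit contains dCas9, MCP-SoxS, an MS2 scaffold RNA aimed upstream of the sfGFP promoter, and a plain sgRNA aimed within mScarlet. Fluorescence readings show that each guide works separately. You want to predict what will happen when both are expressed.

**What could go wrong?**

The plain sgRNA appears to outcompete the scaffold RNA for dCas9, so green activation may largely disappear, even if the sgRNA has no target.

**What is the fix?**

Put the same MS2 scaffold on both guides. Bound downstream of the promoter, the mScarlet guide still represses despite recruiting SoxS.

**How would you verify it?**

Findings vary among labs, so confirm that red falls and that inducing a targetless guide on the same scaffold leaves green unchanged. If green drops, reduce repressing guide expression and recheck red.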